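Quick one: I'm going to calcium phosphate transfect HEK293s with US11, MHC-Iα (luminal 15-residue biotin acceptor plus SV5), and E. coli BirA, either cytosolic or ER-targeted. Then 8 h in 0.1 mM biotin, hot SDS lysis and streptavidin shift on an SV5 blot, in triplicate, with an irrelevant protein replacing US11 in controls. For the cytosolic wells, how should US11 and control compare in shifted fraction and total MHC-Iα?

Let's follow the heavy chain and ask what else touches it. Could BirA or the attached biotin disturb its folding? BirA is highly specific for the acceptor peptide, and in the cytosolic wells it cannot reach that peptide while it is inside the ER. Labelling therefore follows the exposure we want to measure. The tag and ligase are also present in both groups, so they would have to cause heavy dislocation by themselves to mask US11, which is unlikely for a short terminal tag.

Calcium phosphate and overexpression can stress cells and leave some heavy chain short of β2-microglobulin, so we expect a little background dislocation in both groups. Washing removes free biotin that would compete for streptavidin, and hot SDS stops BirA before it can label newly exposed tags. We add streptavidin after cooling and do not reboil.

So with cytosolic BirA, we expect US11 to give a clearly higher shifted fraction and less total MHC-Iα, counting shifted and unshifted bands together, because it sends heavy chains to the cytosol for proteasomal destruction. The control should show more total protein, mostly unshifted. The shifted band itself may be modest because those molecules are being degraded. ER-targeted BirA should shift most chains in both groups, confirming that the tag works.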